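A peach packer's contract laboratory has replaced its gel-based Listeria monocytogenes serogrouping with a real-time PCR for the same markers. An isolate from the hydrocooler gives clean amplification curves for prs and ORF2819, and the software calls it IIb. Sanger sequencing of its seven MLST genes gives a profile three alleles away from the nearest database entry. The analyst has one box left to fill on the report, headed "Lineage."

Start with how the signal arises. A probe fluoresces when its target is amplified, so the curve, like a gel band, establishes that ORF2819 is present.

That marker occurs in lineage I and in some lineage III strains. Either can therefore produce these curves on every repeat. Reading IIb as lineage I usually works, but it relies on lineage III being scarce, and in fruit packinghouses it can be common.

Ancestry must then come from other evidence. Housekeeping genes accumulate changes as they are inherited, so sharing six of seven alleles with a member of an established clonal complex normally settles lineage. This isolate shares only four, which leaves the question open.

The underlying sequences still record more distant kinship, and the method follows from that. Concatenate the seven sequences, align them with references from lineages I through IV, and build a neighbor-joining tree. Report the lineage with which the isolate clearly clusters, noting IIb separately as a PCR pattern. If support is weak or the genes disagree, write "unconfirmed" and sequence the genome.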